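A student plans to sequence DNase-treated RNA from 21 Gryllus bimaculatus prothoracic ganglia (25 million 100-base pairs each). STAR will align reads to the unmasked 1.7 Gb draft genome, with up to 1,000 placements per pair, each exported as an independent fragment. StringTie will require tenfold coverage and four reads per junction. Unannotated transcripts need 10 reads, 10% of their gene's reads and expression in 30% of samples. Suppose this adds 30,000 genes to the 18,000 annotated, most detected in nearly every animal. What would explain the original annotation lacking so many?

If these 30,000 genes proved false despite passing every filter, where would I look? Genomic DNA carryover is possible, but after DNase it should rarely give tenfold coverage. Fragments of known genes, such as long neural UTRs or pieces split across scaffolds, could contribute thousands.

The step the filters cannot see is the export of placements. A 1.7 Gb cricket genome is rich in repeats, and one expressed transposon could lend its reads to hundreds of silent copies. Treating each placement as an independent fragment gives every copy full coverage, including shared junctions. Each copy passes the 10% rule within its own locus, and because every animal expresses the same repeat families, the artefact recurs across samples. As a rough illustration, 300 families with 100 similar copies each would supply the whole excess.

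So I doubt the annotation lacks that many genes. Most additions are probably repeat copies assembled from reused reads, with a minority of real omissions. I would reassemble from uniquely mapped pairs, check overlap with a cricket-specific repeat library, and cluster the new transcripts by sequence. I expect the count to fall sharply, and only survivors distinct from neighbouring genes need a biological explanation.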